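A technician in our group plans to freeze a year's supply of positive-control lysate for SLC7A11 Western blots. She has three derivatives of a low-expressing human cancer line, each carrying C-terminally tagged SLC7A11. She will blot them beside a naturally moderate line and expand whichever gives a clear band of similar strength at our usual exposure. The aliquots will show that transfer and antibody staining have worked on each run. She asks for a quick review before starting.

Bands like these arise when antibody binds denatured protein from lysed cells, so their strength reflects how much SLC7A11 is in the lane. Protein contributes to the signal whether or not it was transporting cystine before lysis.

That distinction matters when engineered cells must reproduce a natural line's activity. Although abundance broadly tracks cystine uptake in unmodified lines, a low-expressing human cancer line given tagged SLC7A11 can need extra protein to equal a naturally moderate line's uptake. For that purpose, one selects by measured uptake and accepts a stronger band if necessary.

Her aliquots, however, only have to show that transfer and staining worked. They need to contain readily detectable protein, and her screen measures exactly that. An uptake assay would have no bearing on the choice. Aiming near the natural band is also convenient, since the control will be readable at the same exposure as ordinary samples.

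The plan is approved as written. She should choose by band strength, expand that line and freeze the lysate.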